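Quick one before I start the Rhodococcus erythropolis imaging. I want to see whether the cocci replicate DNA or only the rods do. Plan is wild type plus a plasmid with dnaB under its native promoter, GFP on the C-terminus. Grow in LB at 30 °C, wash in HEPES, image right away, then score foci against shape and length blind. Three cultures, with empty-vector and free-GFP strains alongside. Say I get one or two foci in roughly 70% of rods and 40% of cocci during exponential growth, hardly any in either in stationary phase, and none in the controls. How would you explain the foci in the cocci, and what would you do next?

Let's follow DnaB-GFP from the gene to the spot. We make it from a plasmid, so there may be extra protein, and it mixes with untagged DnaB from the chromosome. It can then stay diffuse, lose its GFP, aggregate or load onto DNA. Cleaved GFP only adds background, while loaded helicase gives a focus.

Could the tag stop the helicase working? It could, but we only need it to accompany working forks, and mixed hexamers can allow that. To mislead us, it would have to form spots away from forks in growing cells and stop doing so in stationary phase. Aggregates generally persist, and one or two growth-dependent foci are just what we expect from replisomes. Provided stationary cells still show diffuse fluorescence, that alternative is unlikely.

Next we wash and image. A brief HEPES wash might stall some forks or lose some foci, but it is unlikely to create them in 40% of cocci. Then we assign shapes. A rod standing on end looks round, but cells lying flat under a pad would rarely do that, and a short z-stack would expose it.

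So we would read the foci as active replication in cocci, meaning that replication is not confined to rods. These cocci are probably short products of division that have started a round or inherited one in progress. Their lower frequency of foci could reflect more time spent before initiation or a nongrowing subset, so it doesn't imply slower forks.

Next, we should film them on LB agarose at 30 °C to see whether foci appear, resolve and precede elongation or division. We can then confirm the assignment by colocalisation with a second replisome marker, such as red-tagged DnaN, and compare DNA content between cocci with and without foci.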